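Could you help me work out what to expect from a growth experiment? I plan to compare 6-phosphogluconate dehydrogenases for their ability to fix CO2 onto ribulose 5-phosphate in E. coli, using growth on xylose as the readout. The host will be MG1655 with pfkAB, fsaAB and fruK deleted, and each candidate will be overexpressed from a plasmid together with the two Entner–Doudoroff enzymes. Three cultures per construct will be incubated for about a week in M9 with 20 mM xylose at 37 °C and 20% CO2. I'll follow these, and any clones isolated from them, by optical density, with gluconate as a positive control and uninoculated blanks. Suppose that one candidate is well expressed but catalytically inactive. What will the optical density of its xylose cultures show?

Optical density responds to biomass, whichever pathway produced it, so the question is whether this host can use xylose without carboxylation. The non-oxidative pentose phosphate pathway converts three pentoses into two fructose 6-phosphates and one glyceraldehyde 3-phosphate. Deleting pfkAB, fsaAB and fruK is meant to strand that fructose 6-phosphate, leaving carboxylation as the only productive route.

One possible escape is dephosphorylation and secretion as glucose. That would discard twelve of every fifteen carbons and require substantial phosphatase flux, so it would probably support little growth without adaptation.

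A much larger exit remains open, however, because zwf has not been deleted. Phosphoglucose isomerase converts fructose 6-phosphate to glucose 6-phosphate, and Zwf and the lactonase turn that into 6-phosphogluconate. The Entner–Doudoroff enzymes, overexpressed from every construct, then split it into pyruvate and glyceraldehyde 3-phosphate. Three xyloses thus yield two pyruvates and three triose phosphates, supplying energy and precursors without CO2 fixation, 6-phosphogluconate dehydrogenase activity or any new mutation. Neither control would expose this, since gluconate feeds the same cleavage pathway directly and the blanks contain no cells.

The inactive candidate's xylose cultures will therefore most likely grow, becoming clearly turbid within the first few days and reaching an OD600 of roughly 1 or more on this 3 g/L of sugar. They should look much like those of active candidates, and isolated clones will grow again, so the curves cannot rank carboxylation. Delete zwf before making the comparison, and preferably native gnd too, so that activity is attributable to the candidate. Then confirm that a plasmid carrying only the Entner–Doudoroff enzymes, or those plus an inactive dehydrogenase, supports growth on gluconate but not xylose, and that growth with active candidates depends on elevated CO2.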